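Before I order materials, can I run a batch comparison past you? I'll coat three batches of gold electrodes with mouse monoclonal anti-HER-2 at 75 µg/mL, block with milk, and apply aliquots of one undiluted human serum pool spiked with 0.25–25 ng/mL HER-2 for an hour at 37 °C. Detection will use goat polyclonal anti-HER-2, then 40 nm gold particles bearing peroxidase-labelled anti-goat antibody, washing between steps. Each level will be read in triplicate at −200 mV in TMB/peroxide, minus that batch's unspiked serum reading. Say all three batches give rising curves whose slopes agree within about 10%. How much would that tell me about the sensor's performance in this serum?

My first question is whether something other than HER-2 could produce those curves. HER-1 is related and circulates at comparable concentrations, but it would have to bind both the monoclonal capture antibody and the goat detector. Even then, every aliquot contains the same amount, so its signal would be subtracted with the unspiked reading. It couldn't create a rise that follows added HER-2. Competition for capture sites could flatten the response, but that needs substantial cross-reactivity, which is unlikely for a HER-2-selective monoclonal.

I also wonder about the anti-goat antibody recognising bovine IgG in the milk. That could add background, but again it would be constant across levels. It would matter if it swamped the response, and rising curves in all three batches would show that it hadn't.

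Then I think about the pool's own HER-2, probably around 5–15 ng/mL as a rough estimate. That leaves the slope comparison valid, but it makes the spikes increments above an existing level. The lowest may be hard to distinguish from unspiked serum, and I wouldn't call 0.25 ng/mL a detection limit.

So I'd take the result as good evidence that the sensor responds to added HER-2 in this undiluted serum, with sensitivity reproducible to about 10% across three batches. That is what the comparison is designed to show, and I'd go ahead and order. Absolute concentrations and performance in other people's sera would be separate questions.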